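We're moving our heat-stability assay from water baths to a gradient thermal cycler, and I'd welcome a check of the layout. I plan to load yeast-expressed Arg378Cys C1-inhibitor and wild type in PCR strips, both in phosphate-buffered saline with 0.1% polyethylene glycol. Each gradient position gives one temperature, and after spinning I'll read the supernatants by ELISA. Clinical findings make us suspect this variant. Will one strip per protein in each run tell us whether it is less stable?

You need four strips per run. Yeast-expressed Arg378Cys C1-inhibitor matches wild type when heated in dilute buffer but is less heat-stable in 30% Ficoll. Changing the heater does nothing to remove that dependence on the medium, so your layout would miss the difference.

1. Make four mixtures in your usual buffer, all at 250 μg/ml protein: wild type and variant without Ficoll, and wild type and variant with 30% Ficoll. Wild type in Ficoll is essential, since the additive may affect normal protein too.
2. Dispense equal volumes and reserve some of each mixture at 4 °C. Align the strips so that all four experience every temperature, then hold the gradient for two hours with the heated lid on.
3. Try equalising Ficoll afterwards, because it slows pelleting and may alter the ELISA response. For example, add one volume of buffer to the Ficoll samples and one volume of buffered 30% Ficoll to the others, giving 15% throughout. Treat the cold references identically.
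4. Centrifuge at 10,000 × g for 20 minutes, transferring to suitable tubes if necessary.
5. Divide each supernatant's antigen concentration by that of its own cold reference. Plot this against temperature, comparing variant with wild type separately for each medium.
6. Verify a Ficoll-only separation with a second method, such as native PAGE.

The reason for the separation is still open. Ficoll might favour association by crowding the proteins, but Ficoll or oxidants in it might instead promote cross-linking at the extra cysteine. Before claiming crowding, run a non-reducing gel and add dextran and sucrose strips. Separation in dextran but not sucrose supports that claim. Separation in Ficoll alone, or in sucrose too, points to a solute effect.

Whether the gap matters inside cells is not established. Adopt the four-strip layout and report each comparison with its medium.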